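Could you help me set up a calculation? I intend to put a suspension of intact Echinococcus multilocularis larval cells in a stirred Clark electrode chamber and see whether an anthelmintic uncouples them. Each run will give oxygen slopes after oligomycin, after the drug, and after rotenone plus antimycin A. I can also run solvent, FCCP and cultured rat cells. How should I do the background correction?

First establish that your last slope really is background. These inhibitors can leave oxygen consumption unchanged in intact cells of this parasite even though the mitochondria work. The evidence is limited to one strain and is sparse, but changing to an electrode gives you no assurance of a block.

Record a cell-free chamber. Then run FCCP-stimulated parasite and rat cells with solvent, your standard inhibitor dose and a tenfold dose from the same stocks. Watch for an hour, reoxygenating as needed. If neither responds, remake the stocks and check delivery.

If parasite consumption falls to a steady rate that further uncoupler cannot increase, subtract that rate, keeping the successful dose and wait.

If only the rat cells are inhibited, use consumption after drug minus consumption before drug within each run, and compare this with solvent runs. A constant background cancels, although absolute mitochondrial respiration stays unknown. In that case, report the difference, and conclude uncoupling only if the same drug concentration also reduces staining with the membrane potential dye TMRE.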